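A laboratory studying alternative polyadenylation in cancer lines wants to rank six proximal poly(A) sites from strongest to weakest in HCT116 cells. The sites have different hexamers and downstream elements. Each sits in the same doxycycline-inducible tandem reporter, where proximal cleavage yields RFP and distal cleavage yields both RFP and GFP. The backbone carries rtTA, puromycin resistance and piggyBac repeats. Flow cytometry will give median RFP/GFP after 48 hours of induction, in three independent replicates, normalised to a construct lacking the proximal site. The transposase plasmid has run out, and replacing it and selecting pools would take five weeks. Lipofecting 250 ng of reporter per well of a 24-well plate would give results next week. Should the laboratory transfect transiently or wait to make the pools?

The laboratory needs only an order for six sites, so I am asking whether transient delivery could scramble that order or merely shift the values.

Plasmid dose is the obvious concern. With very little DNA, GFP sinks into autofluorescence and the strongest sites become indistinguishable. With a great deal, toxicity appears and reporter transcripts might compete for cleavage factors, which could affect different hexamers and downstream elements unequally. But 250 ng is a modest dose for a 24-well plate, where about 500 ng is typical, and the processing machinery already serves the whole transcriptome. Nothing here points to saturation. Even mild competition would be more likely to change the gaps between sites than to reverse strong and weak ones.

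Copy number will vary widely between cells, but both colours come from the same transcription unit, so the ratio largely cancels it. The construct lacking the proximal site corrects for the relative brightness of the two proteins. Flow cytometry also supplies its own dose series, since dim and bright cells can be compared within each well.

Could the lack of chromosomal context matter? Chromatin and elongation rate can influence site choice, because slower polymerase gives the proximal site more time. However, all six share one backbone and one distal competitor, so the differences should come mainly from their own sequences. PiggyBac pools would place them at assorted insertion sites, which would not recreate their native loci either.

Timing also looks right. A short induction would leave the fluorophores immature, and a long one would lose plasmid through division, but 48 hours sits in the usual transient window. The rtTA is on the same plasmid, so transfected cells can respond, and the piggyBac repeats should do nothing important without transposase.

I am fairly confident that five weeks would buy tighter distributions but much the same ranking, with near ties uncertain either way. I would transfect transiently next week, gating on RFP-positive cells and checking in the same data that the order holds in moderate and bright cells whose GFP is above background.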